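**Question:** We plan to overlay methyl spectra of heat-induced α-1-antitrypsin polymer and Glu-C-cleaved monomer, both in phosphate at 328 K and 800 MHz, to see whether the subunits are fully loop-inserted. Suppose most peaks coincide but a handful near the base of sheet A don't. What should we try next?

**Best answer:** Your monomer is a manufactured stand-in for the state you want to recognise. An overlay can't say which partner is the odd one, so any peculiarity of a stand-in tends to be blamed on the sample.

Here, Glu-C cuts at P5–P4, leaving the inserted strand four residues short. That moves methyl peaks in just that region by up to about 0.3 ppm, so your polymer would seem less like inserted protein than it is.

Remake the reference with chymotrypsin, which cuts at P1–P1′ and gives the full strand. Pilot the digest and start with plenty, because much of the protein is lost as covalent complex. Use one mole of bovine enzyme per 1.5 of antitrypsin, overnight at 37 °C. Quench with serine protease inhibitors, isolate the free cleaved protein by anion exchange, and repeat the overlay in the same buffer at 328 K. Mismatches that disappear were due to strand length.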